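Anyone running a protein blot would expect the band at the protein's known size. Yet claudin-23 made naturally by colon cells can run at several times that size, probably as an assembly that survives preparation. Someone who inspects only the expected strip declares it missing.

Whenever position alone decides what counts, real things in unexpected positions are recorded as absent.

Exercise.

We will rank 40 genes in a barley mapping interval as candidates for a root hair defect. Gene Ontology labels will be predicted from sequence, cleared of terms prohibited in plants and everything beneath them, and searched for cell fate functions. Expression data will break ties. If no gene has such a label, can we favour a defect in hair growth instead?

Solution. No. The retained part of the ontology corresponds to the strip of blot, and some plant functions lie outside it. Epidermal cell fate specification is curated for root genes but descends from epidermis development, which has been prohibited in plants. The best candidate could have lost its label for that reason alone.

A blot has knockdown to identify the true band, while here the independent evidence is experimental annotation. Replace the deletion with a permitted list of terms supported in any green plant, together with plant-only terms and ancestors. Decide constraint conflicts separately, on their evidence. Give each excluded prediction its most specific permitted ancestors, and then rank the 40 genes again.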